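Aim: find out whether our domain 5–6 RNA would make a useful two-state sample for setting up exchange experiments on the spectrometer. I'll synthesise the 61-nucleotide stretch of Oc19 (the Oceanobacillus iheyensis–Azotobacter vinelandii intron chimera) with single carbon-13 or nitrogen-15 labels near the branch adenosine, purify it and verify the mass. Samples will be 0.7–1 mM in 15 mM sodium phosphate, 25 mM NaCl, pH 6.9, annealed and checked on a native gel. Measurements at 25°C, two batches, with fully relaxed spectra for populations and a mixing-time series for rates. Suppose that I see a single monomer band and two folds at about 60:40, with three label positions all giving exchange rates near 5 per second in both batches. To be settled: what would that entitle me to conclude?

The first alternative I would consider is a monomer–dimer equilibrium, since your RNA is concentrated and a native gel changes both its concentration and its buffer. A short-lived dimer could fall apart during the run. However, it would have to hold about 40% of the RNA, and extended hairpin duplexes would exchange far more slowly than this. Low salt without magnesium also disfavours kissing complexes. With one clean band, a local change of pairing is much likelier.

Phosphate also catalyses imino proton exchange with water, which could distort intensities at nitrogen-15 sites. At 15 mM and pH 6.9, that should be modest for paired bases, and it would not give matching exchange cross-peaks at three positions. The isotopes themselves are structurally negligible.

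Annealing or leftover purification salts could bias the folds, but molecules interconverting several times a second soon forget their thermal history, and agreement between batches argues against variable contamination.

You could conclude that you have a reproducible sample, well described by two-state slow exchange and suitable for setting up ZZ-exchange or EXSY experiments. If 5 per second is the sum of the rate constants, major-to-minor conversion runs at about 2 per second and the reverse at 3, with a free-energy difference of about 0.24 kcal/mol. Mixing times from roughly 10 to 600 ms should cover the build-up, with longitudinal relaxation included in the fit. Those values apply to this buffer at 25°C, and they do not establish how the intact intron behaves in magnesium.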